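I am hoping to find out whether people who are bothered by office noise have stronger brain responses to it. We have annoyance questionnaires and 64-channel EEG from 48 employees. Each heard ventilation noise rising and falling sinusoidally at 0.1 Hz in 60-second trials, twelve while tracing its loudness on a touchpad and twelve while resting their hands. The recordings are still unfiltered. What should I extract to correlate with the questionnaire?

Extract the response at 0.1 Hz alone, and establish that it exists before correlating it. The customary sum over harmonics is risky because continuous rating can add peaks at 0.2 and 0.3 Hz with little change at the fundamental. You could end up relating annoyance to touchpad use.

1. Set the high-pass cutoff to 0.02 Hz or lower. Use an average reference and choose a cluster beforehand, such as Cz and its neighbors.
2. Look for deflections lasting about 0.5 to 2 seconds as the noise grows. Recurring every cycle, they can masquerade as a slow oscillation.
3. Remove them the same way in both conditions. Smooth each trial, s0, with a 0.5-second moving mean, giving s1. Apply a 2-second median filter to s1 and then a Gaussian of 1-second full width at half maximum, giving s2. Work with s0 − s1 + s2. Adjust the windows to your deflections, staying well below ten seconds.
4. Fourier transform each six-cycle trial without padding, and average log power within each condition to obtain L(f).
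5. Compute L(0.1) − [L(0.1 − Δ) + L(0.1 + Δ)]/2, with Δ = 1/60 Hz.
6. Compute phase coherence, |mean(exp(iφ))|, from the trial phases φ at 0.1 Hz.
7. Compare tracing with resting separately at each frequency. Retain a harmonic only if it persists at rest, and estimate it from resting trials.
8. Proceed to the questionnaire only if fundamental scores exceed zero across employees and coherence exceeds a random-phase null.

Once the transients are gone, slow sound may well fail that last check. If so, report no reliable response, and do not substitute harmonics.

This advice has a narrow evidence base, so let step 7 tell you whether rating affects your fundamental. Even a reliable score would not be a validated measure of hearing sensitivity.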